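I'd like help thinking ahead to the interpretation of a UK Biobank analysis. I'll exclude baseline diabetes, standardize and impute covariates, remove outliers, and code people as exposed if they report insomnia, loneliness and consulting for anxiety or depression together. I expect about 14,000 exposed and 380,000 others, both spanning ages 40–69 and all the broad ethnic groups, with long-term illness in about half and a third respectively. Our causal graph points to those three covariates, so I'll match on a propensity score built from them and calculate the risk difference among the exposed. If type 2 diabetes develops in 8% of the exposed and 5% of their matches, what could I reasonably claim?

Following your participants through, the exclusions leave people without known diabetes whose records survive cleaning. Matching could then lose exposed people who lack counterparts, but you have about 27 potential controls for each, across the same ages and ethnic groups. Even among those with long-term illness, roughly 7,000 exposed people can draw on 127,000 controls. Nearly everyone should match closely, and a few sparse combinations could not produce a three-point gap.

Exposure coding sends people with one or two stressors into the control pool. Your contrast is therefore all three against fewer than three, which probably gives a smaller difference than a comparison with none.

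The score then leaves behind everything outside your graph, including deprivation, sex and adiposity. To explain a risk ratio of 1.6 entirely, omitted factors would need associations of about 2.6-fold with both exposure and diabetes, or a stronger link to one offsetting a weaker link to the other. Explaining part is plausible, although adiposity may also lie on the causal pathway.

Once you have confirmed balance, you can report that people with all three stressors had a 3 percentage point higher risk of recorded type 2 diabetes over follow-up than participants of similar age, ethnicity and illness status. That is 1.6 times the risk, or about 420 extra cases among 14,000 people. It estimates the causal effect among the exposed provided your graph is adequate, so state that assumption alongside it.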